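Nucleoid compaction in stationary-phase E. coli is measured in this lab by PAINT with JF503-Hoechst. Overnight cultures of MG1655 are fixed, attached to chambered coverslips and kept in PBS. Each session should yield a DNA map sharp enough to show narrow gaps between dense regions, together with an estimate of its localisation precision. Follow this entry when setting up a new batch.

A quick run in PBS can blur narrow gaps and make that blur look like the probe's limit. Although binding provides the blinking, the buffer below roughly doubles the photons.

1. Permeabilise for 45–60 minutes in 0.5% Triton X-100 and wash, so the probe can enter.
2. Freshly mix 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, then adjust to pH 8.0, because MEA shifts the pH. No oxygen scavenger is required. Use the whole recipe, as the responsible ingredient is unknown.
3. Titrate probe from 400 towards 800 pM, keeping spots separate for reliable fitting.
4. Acquire 10,000–15,000 HILO frames at 1–5 kW/cm² and 20–30 ms, which suits the binding times.
5. Verify the gain against PBS on the same cells at unchanged settings, washing at least three times between buffers. Compare photons per frame and nearest-neighbour precision on unmerged localisations.
6. Check for similar event durations and a steady localisation rate, to catch induced blinking, which is not expected. Then merge consecutive localisations.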